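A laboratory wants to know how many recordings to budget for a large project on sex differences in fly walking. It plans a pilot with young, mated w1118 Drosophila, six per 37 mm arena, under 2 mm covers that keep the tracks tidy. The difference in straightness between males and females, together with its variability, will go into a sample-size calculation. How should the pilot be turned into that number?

For 80% power at a two-sided 5% level, each sex needs approximately n = 16s²/D² observations, where D is the sex gap and s is the standard deviation between observations.

Let G be the female-minus-male gap at 3 mm. Lowering the cover shifts females by f and males by m, so the pilot estimates D = G + (f − m).

These shifts need not cancel. At 2 mm, flies walk less straight, and locomotion overall shifts about one and a half times as much in females, relative to normal variation. That ratio is no correction factor for a single metric. Because D is squared, any error in it is magnified in the budget.

Now consider s. Exchanging two identities mainly moves track segments between flies, leaving their mean largely unchanged. With one sex, genotype and treatment per arena, video means therefore tolerate the swaps that the low cover was meant to prevent.

Whole-arena means can conceal changes in males, so separate the outer 3 mm from the centre. Run both pilot and project at 3 mm, calculate D and s from video means in each zone, and budget the larger n in videos per sex.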